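"No synthesis" is the tempting interpretation when trypanosomes given isotope-labelled acetate show no enrichment in their total fatty acids. Synthesis is in fact active. Its product is probably swamped by a large unlabelled reserve, some of it taken from serum.

Pooling can also create a feature. A catalogue of unstable yeast transcripts shows an average dip in nucleosome coverage at transcript ends, contributed by doubtful entries that may really be stable. In each case, the mixture misrepresents the part being studied.

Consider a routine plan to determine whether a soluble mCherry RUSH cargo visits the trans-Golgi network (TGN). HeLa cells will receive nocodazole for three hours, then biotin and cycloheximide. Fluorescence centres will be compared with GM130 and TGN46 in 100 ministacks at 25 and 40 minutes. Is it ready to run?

These centres also summarise mixtures. Cycloheximide leaves the existing ER stock to drain, probably feeding the first cisterna throughout. That pool would mute the TGN signal, as unlabelled lipid mutes enrichment, and create a spurious feature, as the doubtful transcripts do: an apparent endpoint in the trans-Golgi.

The plan needs extending, because cargo that seems to stop there may already be collecting in the TGN. Since laboratories obtain mixed results, check directly. Continue to about 60 minutes, or until the ER is depleted. Map plateau samples by immunogold electron microscopy, reporting each cisterna and the TGN separately. Include a reporter cleavable by the TGN protease furin, and test whether the medium contains only the cleaved form.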